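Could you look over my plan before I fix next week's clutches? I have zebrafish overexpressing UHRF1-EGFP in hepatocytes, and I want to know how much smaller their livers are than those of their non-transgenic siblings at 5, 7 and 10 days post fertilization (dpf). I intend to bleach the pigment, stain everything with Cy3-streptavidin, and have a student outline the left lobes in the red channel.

Skip the peroxide bleach, because you will need the EGFP. Streptavidin detects endogenous biotin, and UHRF1-overexpressing livers lose staining between 5 and 7 dpf while sibling livers keep it. Your student could score existing livers as absent, and excluding unstained fish could eliminate your older transgenics.

1. Fix overnight in 4% paraformaldehyde, dehydrate into methanol, hold overnight at 4°C, and rehydrate. Block for 90 minutes in 3% BSA, then stain overnight at 4°C with 1:500 Cy3-streptavidin. Add anti-GFP if EGFP fades.
2. Capture both channels from the left at all three ages.
3. At 5 dpf, trace transgenic lobes independently in each color, excluding gut and yolk. Compute d = ln(EGFP area / Cy3 area). Require no trend with size and a confidence interval for exp(mean d) near one relative to your expected effect.
4. If that holds, use EGFP for every transgenic and Cy3 for every sibling. If it fails, use histology or cross in an independent reporter.

Report projected left-lobe area, each group's label, and staining loss separately. Section a few 10 dpf fish, since early agreement cannot exclude later transgene silencing.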